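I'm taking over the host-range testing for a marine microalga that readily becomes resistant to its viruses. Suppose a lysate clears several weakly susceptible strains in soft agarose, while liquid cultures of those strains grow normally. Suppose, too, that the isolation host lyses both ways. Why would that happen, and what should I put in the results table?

This pattern is known in Ostreococcus tauri with its type 2 viruses, where liquid alone can miss up to about half of the plate positives on weakly susceptible hosts. Agreement on the highly susceptible isolation host does not rule it out.

I can't say why, because the cause is unknown. Semisolid growth might alter susceptibility, runs might vary, or a concentrated spot might deliver a higher effective dose, perhaps clearing cells without propagation. None of these gives me grounds to discard either result.

I would repeat both assays with the same lysates, starters, light and temperature, adding tenfold dilutions and a virus-free filtrate control. Discrete plaques would indicate propagation. Clearing only in concentrated spots would leave infection unconfirmed. If more virus produced lysis in liquid, I would try standardising the dose first, without counting on it.

My table will show each assay separately with its dose, and negatives will read "no lysis detected". If the disagreement repeats, I'll test the whole panel both ways.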